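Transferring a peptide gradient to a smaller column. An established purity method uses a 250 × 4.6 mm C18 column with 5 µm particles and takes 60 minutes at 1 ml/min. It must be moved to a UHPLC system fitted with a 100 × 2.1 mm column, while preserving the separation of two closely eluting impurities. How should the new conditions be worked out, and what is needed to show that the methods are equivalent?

Use the same stationary phase in 1.7 to 1.8 µm particles and keep each gradient segment constant in column volumes. Matching linear velocity gives 0.21 ml/min and 24 minutes, with all times multiplied by 0.4. If pressure and resolution allow, try 0.42 ml/min for 12 minutes. Inject about one twelfth of the original volume, keeping temperature and mobile phases unchanged.

Measure both dwell volumes and compensate with an initial hold or delayed injection. If the critical pair merges, adjust temperature or gradient slope slightly.

For equivalence, run at least three batches and an impurity-spiked sample by both methods against preset limits. Confirm peak identities, comparable resolution (ideally at least 1.5), impurity results, precision, linearity and quantification limits. For a compendial method, check the adjustments permitted by USP chapter 621, since exceeding them requires revalidation.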